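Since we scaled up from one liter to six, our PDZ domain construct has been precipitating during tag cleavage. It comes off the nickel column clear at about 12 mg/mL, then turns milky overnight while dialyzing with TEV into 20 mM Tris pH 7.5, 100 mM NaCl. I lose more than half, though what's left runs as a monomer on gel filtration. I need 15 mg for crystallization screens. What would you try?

It's probably too concentrated for that low salt, since scaling up usually gives a stronger eluate.

1. Dilute immediately to 1 to 2 mg/mL and cleave at 4 °C with 300 mM NaCl, 5% glycerol and 0.5 mM TCEP.
2. Check the cleaved domain's pI, and keep the pH at least one unit away.
3. If it still clouds, leached nickel may be contributing, so desalt before adding TEV.

Compare these overnight in 100 µL aliquots, with and without TEV, then spin and run a gel. If only cleaved samples precipitate, try 50 mM each of arginine and glutamate, or a binding peptide.

Keep your surviving monomer and run gel filtration in the winning buffer. You can start screening now, as a 96-condition plate with 200 nL protein drops at 10 mg/mL takes about 0.25 mg.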